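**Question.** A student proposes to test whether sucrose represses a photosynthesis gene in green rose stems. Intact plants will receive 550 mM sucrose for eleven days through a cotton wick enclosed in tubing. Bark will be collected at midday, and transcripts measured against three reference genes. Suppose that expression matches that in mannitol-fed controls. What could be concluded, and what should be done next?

**Model answer.** A negative result is informative only if the treatment arrives, and this one depends on a concentrated liquid passing along an absorbent strand. Wherever water can escape from such a strand, the remaining liquid grows stronger and may leave crystals behind.

On wicks in rose, sugar can crystallize at concentrations of 300 mM and higher, even with precautions against drying. Evaporation is the likely explanation, though unproven. The bark may thus receive much less than the student intends, biasing the experiment toward no difference. Unchanged expression would not establish that the gene is insensitive to sucrose.

The student should retain 550 mM, since a weaker feed could also give an uninformative negative, and supply it through a cut rachis. The leaf at the sampled node is reduced to the two leaflets closest to the stem, and its tip is placed immediately in solution. The tip is kept submerged, then shortened by 0.5 cm and reimmersed after one week. Mannitol controls are fed identically, and ¹³C-sucrose should be used to check that the rachis delivers sugar to the sampled bark.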